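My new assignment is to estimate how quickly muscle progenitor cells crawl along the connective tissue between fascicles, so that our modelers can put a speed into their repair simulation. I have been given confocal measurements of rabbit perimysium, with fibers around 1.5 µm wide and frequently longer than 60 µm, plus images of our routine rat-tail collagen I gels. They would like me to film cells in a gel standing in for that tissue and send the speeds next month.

Fiber dimensions in collagen images reflect how crowded the solution was during assembly. Our uncrowded gels sit at the finest extreme, so I would be timing cells on the wrong tracks, and casting at 4 °C would probably only narrow the gap. I will cast at 37 °C with 8 kDa polyethylene glycol at 100% fractional volume occupancy, approximately 200 mg/mL, then wash. Bigger chains at that occupancy make shorter, thinner fibers, possibly through viscosity. The evidence is narrow, so I will confirm tissue-sized bundles before filming and report stiffness alongside speed.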